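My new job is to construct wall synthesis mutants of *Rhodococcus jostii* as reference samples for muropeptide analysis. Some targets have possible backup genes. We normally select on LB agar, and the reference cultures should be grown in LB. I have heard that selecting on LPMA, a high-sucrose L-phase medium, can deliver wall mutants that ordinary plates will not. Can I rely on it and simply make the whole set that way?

I should first be clear about what happens without it. In walled *Kitasatospora viridifaciens*, selection on routine maltose-yeast extract agar gives no *murG* deletions. LPMA gives them, and they afterwards develop and sporulate normally on the routine agar. With LB alone, I could similarly lose a usable reference strain and wrongly write its gene off as essential.

How far can I trust the remedy? For that deletion it works, but carrying it over to *Rhodococcus* is a bet. Even in *K. viridifaciens* it is not always needed, since *mglA*, which encodes the substitute for MurG, is easily deleted on routine plates. Nor is it always enough: a wall-deficient derivative yields no cells wholly lacking both genes on LPMA. I therefore have grounds to try it beside LB, but not to drop LB.

My procedure will be as follows:

1. I will prepare complete LPMA with its horse serum, because I cannot count on sucrose-supplemented LB doing the same job.
2. I will avoid *sacB* counterselection, which would clash with the sucrose in the medium.
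3. I will split each knockout transformation between LB and LPMA, and treat a known dispensable deletion identically. If that control fails on a medium, a missing wall mutant there tells me little.
4. Without knowing which step might be the vulnerable one, I will keep LPMA candidates on LPMA until sensitive PCR shows no intact copy. A residual parental population would also contaminate my muropeptide profiles.
5. I will tally confirmed deletions per colony screened for each medium.
6. I will transfer confirmed mutants to LB and compare them with the parent. Normal-looking colonies could still have altered walls, so each mutant needs its own profile against a parent grown in the same way.

I will pour both media for the first round and construct each reference strain on whichever one yields its confirmed deletion.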